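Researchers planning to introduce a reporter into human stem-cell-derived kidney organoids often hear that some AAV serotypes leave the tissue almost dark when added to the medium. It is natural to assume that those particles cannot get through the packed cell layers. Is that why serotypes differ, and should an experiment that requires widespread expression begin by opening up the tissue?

At the same dose, AAV6 produces fluorescence across most of a kidney organoid within 72 hours, AAV2 produces a weak signal, and AAV9 produces none that is visible. Tissue thickness alone cannot be responsible, because epithelial cells grown out as a monolayer show the same disparity. There, AAV6 labels nearly all cells, AAV2 about one in ten and AAV9 very few.

The mechanism is less clear than the effect. The capsids may depend on different receptors, and variation between vector preparations might account for some of the gap.

In practice, suspend mature organoids individually in low-adhesion wells, add AAV6 at 100,000 vector genomes per cell, and read the reporter after three days. Use stained sections when the core or a particular cell type matters.

This ranking rests on one differentiation protocol. For other cultures, compare AAV6 with the current serotype, using the same cassette and dose and an untransduced control, at 72 hours and about a week. For the kidney organoids considered here, leave the tissue whole and begin with AAV6.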